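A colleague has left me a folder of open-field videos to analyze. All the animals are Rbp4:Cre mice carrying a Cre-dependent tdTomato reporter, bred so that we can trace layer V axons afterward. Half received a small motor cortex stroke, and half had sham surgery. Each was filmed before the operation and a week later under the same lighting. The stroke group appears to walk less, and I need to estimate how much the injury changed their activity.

I would normally compare postoperative distance between groups, adjusting for baseline, although distance alone cannot separate neural impairment from bodily illness. That weakness matters when Rbp4:Cre turns on active MEK1, because recombination in the liver enlarges it and might itself reduce movement.

Here the driver turns on only tdTomato, an inert label present in both groups. No growth pathway has been genetically altered, so I have no reason to add a liver workup. I will fit the usual model and report the stroke's effect on spontaneous activity with a confidence interval.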